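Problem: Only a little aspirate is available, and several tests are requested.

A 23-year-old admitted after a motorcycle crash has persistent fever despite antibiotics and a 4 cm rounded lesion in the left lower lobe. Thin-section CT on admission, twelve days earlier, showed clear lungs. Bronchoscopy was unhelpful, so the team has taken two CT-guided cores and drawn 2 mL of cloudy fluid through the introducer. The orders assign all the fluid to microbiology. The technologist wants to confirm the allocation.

Cores and aspirates sample different material, so either can contain tumor that the other lacks. When a lesion could be cancer, sending all the fluid for culture gives up a second chance to find it. In those cases, part belongs in formalin for a cell block, even if the cores look good.

Check: Look at the earlier imaging. This lung was clear twelve days ago. A 4 cm lesion arising that quickly in a young, febrile trauma patient is an acute process, most likely an abscess. There is no realistic hidden tumor for a cell block to find, and formalin would make part of a small sample useless for culture.

Action: Follow the orders as written.

1. Place the cores in 10% formalin and request routine histology with organism stains. Stains can show organisms that fail to grow, which matters after antibiotics.
2. Keep all 2 mL of fluid sterile and unfixed.
3. Call microbiology for minimum volumes and accepted containers, and tell them which antibiotics have been given.
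4. Give priority to Gram stain and aerobic and anaerobic cultures, because bacterial infection is the leading concern. Deliver the sample promptly.
5. Use the remainder for fungal and mycobacterial culture, inoculating the bottle directly if the laboratory accepts this. If the history makes tuberculosis plausible, reserve a portion for PCR alongside culture.
6. Observe the patient for pneumothorax and hemoptysis under the usual post-biopsy protocol.

Follow-up: Read the stains and cultures together and adjust treatment to the findings. Needle samples leave a substantial share of infections unidentified, so no growth is not enough reason to stop treatment. Confirm on later imaging that the lesion is resolving, and reassess if it persists or the patient worsens.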